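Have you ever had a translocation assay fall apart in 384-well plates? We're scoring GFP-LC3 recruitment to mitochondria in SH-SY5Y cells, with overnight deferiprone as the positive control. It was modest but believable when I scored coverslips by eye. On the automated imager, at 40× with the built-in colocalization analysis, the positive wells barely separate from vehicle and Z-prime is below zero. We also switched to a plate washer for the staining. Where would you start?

I'd start with the washer, because SH-SY5Y cells detach easily and deferiprone may loosen them further. In order, I'd check:

1. Cell loss. Map nuclear counts in your existing images and look for bare patches, then compare hand and machine washing on one plate. Coat with poly-D-lysine, add fixative directly to the medium before any wash, dispense slowly against the wall, and leave 15 to 20 µL behind.

2. The analysis. Diffuse GFP-LC3 swamps whole-cell colocalization, whereas your eye picked out a few puncta. Score some imager fields blind. If you can separate the controls, segment puncta and count those touching mitochondria per cell. Allow a small, fixed margin if they sit beside the mitochondria, since pixel overlap undercounts those. If you can't resolve puncta, check autofocus and try a short confocal stack.

3. Too few events. LC3 recruitment is transient, and GFP is quenched in lysosomes. Try 1 mM deferiprone for 24 hours, adding 100 nM bafilomycin A1 to both treated and vehicle wells for the last two to three hours.

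Run the test plate with at least 16 wells per condition and several hundred cells per well, avoiding the edges.

An effect that was modest by eye may never give a good Z-prime. If it stays near zero, switch to mito-QC, which tolerates fixation, or live mt-Keima. Both accumulate signal as mitochondria reach lysosomes.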